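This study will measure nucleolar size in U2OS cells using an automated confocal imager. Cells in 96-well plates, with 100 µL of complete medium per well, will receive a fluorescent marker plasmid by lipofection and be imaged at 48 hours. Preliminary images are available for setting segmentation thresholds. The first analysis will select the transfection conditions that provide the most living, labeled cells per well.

**Primary comparison.** We will compare transfection with and without the pan-caspase inhibitor Q-VD-OPh. Lipid-DNA complexes can trigger apoptosis even in antibiotic-free medium with serum, and imaging more fields cannot recover dead cells. Inhibition can increase both viability and the labeled fraction.

**Treatment.** Triplicate wells will receive medium containing 10, 30 or 100 µM inhibitor, or vehicle alone, all at 0.2% DMSO. Complexes will follow 20 minutes later, and treatment will continue through imaging, including after medium changes. Untransfected wells will provide the baseline.

**Endpoint.** Because the imager misses detached cells, we will harvest parallel wells together with their supernatants and score dye exclusion and fluorescence. Yield equals total cells × viable fraction × labeled fraction among viable cells. A smaller sub-G1 population will indicate that apoptosis was blocked.

**Decision.** We will adopt the lowest fully effective dose, provided it outperforms vehicle. Support comes from few cell lines, and little gain is expected if toxicity is already low. Nucleolar measurements will be interpreted cautiously because stress may persist in rescued cells.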